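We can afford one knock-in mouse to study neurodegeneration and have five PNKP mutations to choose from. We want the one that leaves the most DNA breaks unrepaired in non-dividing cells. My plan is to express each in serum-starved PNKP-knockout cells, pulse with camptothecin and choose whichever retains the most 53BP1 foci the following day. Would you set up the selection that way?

I would measure the breaks physically in all five before committing to a mouse, paying particular attention to mutants whose foci disappear. With TDP1, which acts just upstream of PNKP, the choice depends on the assay. In quiescent cells, foci single out H493R, whereas neutral comets with twice as much camptothecin single out H263A, which conceivably fails to flag its remaining breaks. PNKP need not behave the same way, but finding out costs far less than the wrong colony.

Grow the five mutants, wild type and empty vector in a single format. Try 25 µM camptothecin for an hour, confirm that foci are countable, and use the same dose for imaging and neutral comets. Sample before treatment, at drug removal and a day later, judging tail moments against each line's untreated cells. If the assays conflict, count chromosome fragments by premature chromosome condensation for a second physical measurement.

If the two rankings match, take the mutant that heads both. If a mutant loses its foci but keeps the greatest burden of breaks, make that mouse.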